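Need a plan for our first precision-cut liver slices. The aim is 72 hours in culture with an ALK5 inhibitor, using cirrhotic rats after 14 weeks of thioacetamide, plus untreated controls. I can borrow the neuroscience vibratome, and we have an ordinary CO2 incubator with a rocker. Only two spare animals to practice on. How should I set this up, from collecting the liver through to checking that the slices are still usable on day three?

I'd culture 250 µm slices in shallow, rocking medium. Oxygen is your main constraint, since many protocols use 80 to 95%. Use the first spare rat to settle cutting and the second, ideally cirrhotic, for a full 72-hour rehearsal.

1. Confirm that the vibratome tray has never held fixative, then disinfect it. Chill Krebs-Henseleit buffer containing 25 mM glucose and bubble it with carbogen.
2. Under terminal anesthesia, flush the liver through the portal vein with cold UW solution or Krebs, and keep it on ice. Aim to plate within three hours.
3. Take 5 to 6 mm cores from the same lobe and embed in 3 to 4% low-melting agarose at 37°C.
4. Cut in cold buffer, starting around 0.1 to 0.3 mm/s with 1.5 to 2 mm amplitude. If cirrhotic tissue drags, slow down and change the blade.
5. Place one slice per well in 12-well plates with 1 to 1.3 mL Williams' E containing glutamine, 25 mM glucose and 50 µg/mL gentamicin. Rock at about 20 cycles per minute. In the pilot, compare free-floating slices with 8 µm pore inserts, which can improve oxygenation.
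6. Replace the medium after two hours, then add inhibitor or matched DMSO at no more than 0.1%. For galunisertib or SB-431542, try 1 and 10 µM. Renew daily and save the medium.
7. Compare ATP per protein and H&E after recovery and at 24 and 72 hours, using three slices per condition and assay. I'd want ATP holding at roughly 70% or more of the recovered value, continued albumin secretion and no central necrotic band.

Confirm drug activity with phospho-SMAD2 or Serpine1, then measure Col1a1 and Acta2. Culture itself induces fibrogenesis, so use time-matched vehicle slices and treat each rat as one replicate.

If the centers die, try 200 µm slices or a sealed chamber gassed with carbogen. Failing that, 48 hours is usually enough for a transcriptional response.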